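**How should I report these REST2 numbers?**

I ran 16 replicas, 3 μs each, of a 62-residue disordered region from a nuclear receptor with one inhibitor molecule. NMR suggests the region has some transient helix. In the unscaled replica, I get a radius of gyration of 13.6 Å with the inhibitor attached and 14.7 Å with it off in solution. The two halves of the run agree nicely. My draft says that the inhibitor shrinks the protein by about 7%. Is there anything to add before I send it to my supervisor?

**Best answer**

You need a protein-only (apo) simulation before you can keep that sentence. Your 14.7 Å comes from whichever frames the inhibitor left unoccupied, and such frames can sit an ångström or so above a real apo ensemble. That could be your whole 7%, and agreement between halves won't rule it out.

The suggested reason is that ligands catch compact conformers, leaving an extended, poorly sampled remainder. This hasn't been established broadly, and your offset could differ in size or sign, so measure it.

1. Run apo REST2 with your existing force field, box and 16-rung ladder for about 3 μs per replica. Until then, say only that bound and unbound frames differ.

2. Stay with the unscaled replica, and define bound as any protein heavy atom within about 6 Å of any inhibitor heavy atom.

3. Quote ΔRg = Rg(bound) − Rg(apo). Get blocking errors for both, square them, add them and take the root. If ΔRg falls within that, write "no detectable change in mean size". Also compare the whole trajectory with apo for the net effect at your concentration.

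4. Tell readers how your unbound value compares with apo. They should agree at full equilibrium in a large box, so a mismatch points to limited sampling or lingering perturbation. If it approaches 1.1 Å, your gap doesn't demonstrate shrinkage. Fresh repeats will show whether it persists.

5. Check helicity even if size hasn't moved, because the inhibitor could still favour compact helical conformers. Compute Sα = Σ(1 − x⁸)/(1 − x¹²) across six-residue windows, with x = (RMSD to an ideal helix)/0.8 Å. Plot −RT ln P(Rg, Sα) for apo and bound.

6. Draw one boundary just above the main apo minimum in Sα and another around the compact Rg basin. Compare the compact helical fractions, with errors, and nudge both boundaries to see whether the result holds.

Describe any shift as your force field's prediction unless you have experimental confirmation.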